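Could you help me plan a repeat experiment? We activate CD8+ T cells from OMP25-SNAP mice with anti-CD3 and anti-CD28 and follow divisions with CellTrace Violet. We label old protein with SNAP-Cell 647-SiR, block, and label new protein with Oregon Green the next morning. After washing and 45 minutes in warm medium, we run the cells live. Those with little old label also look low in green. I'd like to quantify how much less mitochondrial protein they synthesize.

The change that matters most is to read the cells immediately after washing. Nearly all activated CD8+ T cells take up the green label, but at 37°C mitophagy delivers it to lysosomes, and signal falls within 30 to 60 minutes. Cells with little old label lose it fastest, so your 45 minutes could create the difference even with every tube timed identically.

1. Label old protein, block and allow synthesis as before. Add 5 µM SNAP-Cell Oregon Green for 30 minutes at 37°C, including tag-negative and freshly blocked controls.
2. Wash promptly two or three times in cold buffer, spinning for five minutes at 4°C.
3. Put one aliquot on ice and acquire it immediately. Keep any essential staining brief and cold.
4. Return parallel aliquots straight to 37°C with 20 nM bafilomycin A or vehicle, and read at 30, 60 and 120 minutes. Give another 1 µM CCCP for two hours as a positive control for loss.
5. Check that tagged cells clearly exceed both controls at time zero. Otherwise, add washes or reduce the dye. If a warm rest proves unavoidable, use the shortest that clears background and confirm similar retention between subsets.
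6. Gate by division and old-label intensity. In each gate, calculate S(t) as the green median minus the time-matched tag-negative median. Compare synthesis using S(0) and retention using S(t)/S(0).

If the subsets start alike, and dim cells emerge during the chase but are fewer with bafilomycin, the difference reflects clearance. A gap already present at time zero is better evidence of lower synthesis, although it still includes earlier turnover.

Bafilomycin may only slow the loss, so it cannot replace the immediate reading. This design also cannot distinguish acid quenching from degradation. The cold handling and background subtraction are reasoned precautions that have not been optimized, so check your controls in each run.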